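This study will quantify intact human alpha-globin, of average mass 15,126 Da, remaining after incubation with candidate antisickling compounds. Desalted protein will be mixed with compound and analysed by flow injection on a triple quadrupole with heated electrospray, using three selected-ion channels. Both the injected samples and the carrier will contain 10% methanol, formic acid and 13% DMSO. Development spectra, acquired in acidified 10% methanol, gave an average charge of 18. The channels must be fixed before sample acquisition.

Channels will be assigned from a control sprayed in 13% DMSO. The development spectra are unsuitable because this much DMSO can reduce the charge of acid-unfolded protein by around two units or more, despite its low volatility. Channels centred on 18+ could therefore sacrifice sensitivity and make redistributed signal look like protein loss.

Applying a factor of 0.85–0.9 gives a provisional centre near 16+. From m/z = M/z + 1.007, the provisional channels are 1009.4, 946.4 and 890.8, for 15+ through 17+.

Support for that factor is limited, and results conflict across laboratories, so it will be verified on this instrument. Full scans of the control will be acquired in the final solvent under the final source conditions. Mean charge will be reported as Σ(zI)/ΣI, where I is the intensity of state z. The consecutive trio with the largest summed intensity will be adopted once it is confirmed to contain the tallest peak and to outperform both neighbouring trios.

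Calibrants will be prepared in the same solvent. After flushing, a DMSO-free control will be repeated to assess carryover.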